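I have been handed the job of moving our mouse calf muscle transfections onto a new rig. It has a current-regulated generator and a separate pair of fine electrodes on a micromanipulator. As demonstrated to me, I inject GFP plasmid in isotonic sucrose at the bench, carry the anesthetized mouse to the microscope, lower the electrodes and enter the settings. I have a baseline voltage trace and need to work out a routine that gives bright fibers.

Conductance in sucrose-injected muscle rebounds fast: roughly 40% of the drop is lost in a minute, and all by five. With current fixed, my field gain is approximately G_baseline/G_pulse, so carrying and aligning would use it up and dim the fibers. I should position the mouse, line up the electrodes and arm the generator with twice the baseline voltage available, then inject under the microscope and fire at once. Those times are uncertain for this geometry, so I will check that I/V during the pulse is below baseline.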